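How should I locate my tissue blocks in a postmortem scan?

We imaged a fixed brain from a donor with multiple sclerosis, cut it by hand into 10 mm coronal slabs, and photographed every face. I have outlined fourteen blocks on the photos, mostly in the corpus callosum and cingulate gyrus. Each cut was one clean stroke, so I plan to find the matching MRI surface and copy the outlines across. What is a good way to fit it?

Register each photo twice, once per 3D hemisphere mask, then blend: T = wT_left + (1 − w)T_right, with w fading from one to zero across the midline. During cutting, the fissure opens or closes and the hemispheres apparently slide front to back. Even a clean stroke can therefore leave a depth step near your blocks that one smooth surface misses.

After rigid, affine and in-plane fitting, finish each side by optimizing in-plane and depth displacements together at about 32 control points. Allow at least 6.5 mm through-plane. Support for blending is visual, so check independent landmarks.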